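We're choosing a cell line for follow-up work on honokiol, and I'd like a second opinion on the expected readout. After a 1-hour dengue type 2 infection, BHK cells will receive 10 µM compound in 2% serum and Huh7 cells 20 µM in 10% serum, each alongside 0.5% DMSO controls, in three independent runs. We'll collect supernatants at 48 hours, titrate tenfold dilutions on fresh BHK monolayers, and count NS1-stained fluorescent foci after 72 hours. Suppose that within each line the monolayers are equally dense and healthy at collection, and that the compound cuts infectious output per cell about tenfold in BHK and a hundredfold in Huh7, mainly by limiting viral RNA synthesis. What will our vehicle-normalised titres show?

If these titres were to mislead despite normal vehicle controls, the cause would have to be something that happens only in treated samples. The first candidate is host-cell damage, since honokiol can be cytotoxic and low serum leaves more of it free. To mimic the effect, it would have to remove about 90% of productive capacity in BHK and 99% in Huh7. The monolayers are equally dense and healthy at collection, and the reduction is specified per cell, so toxicity does not explain it.

Working backwards from the focus count, the step that vehicle controls cannot see is carryover of honokiol onto the titration cells. The first tenfold dilution contains at most 1 or 2 µM, and the second at most 0.1 or 0.2 µM. With a rough vehicle titre of 100,000 to a million focus-forming units per ml, even the treated samples would usually be counted at the first or second dilution or beyond. Since 10 µM gives only a tenfold yield reduction in BHK, these traces are unlikely to erase many foci, particularly if the inoculum is removed. Carryover would become a real concern only if low titres forced counting of undiluted supernatant.

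A remaining risk lies in comparing the lines. Dose and serum both differ, and normalising to vehicle removes neither difference. Twice the dose and different protein binding could plausibly account for much of a tenfold gap, although this affects its interpretation rather than the measured ratios.

The vehicle-normalised titres should therefore be about 10% in BHK and 1% in Huh7, corresponding to reductions of one and two logs. These reflect real losses of infectious output, though titres alone will not identify RNA synthesis as the affected step. Huh7 offers the larger response under these conditions and is a reasonable follow-up choice, without being shown to be intrinsically more sensitive.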